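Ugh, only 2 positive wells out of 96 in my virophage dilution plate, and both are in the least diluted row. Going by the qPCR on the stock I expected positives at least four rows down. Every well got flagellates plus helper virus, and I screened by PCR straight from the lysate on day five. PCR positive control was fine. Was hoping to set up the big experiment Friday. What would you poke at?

I'd poke at the PCR first. Seawater lysate is inhibitory, and a clean positive control won't reveal that. Take both positives and a few wells from each row, heat at 95 °C for ten minutes, and test at 1:10 and 1:100 in water. Also spike control template into a negative lysate. If the spike fails or new positives appear, rescreen the plate diluted or extracted.

If the PCR is fine, the stock probably has far fewer infectious particles than genomes, since qPCR also counts free DNA and dead virions. Check whether it was ever frozen, which can inactivate mavirus-like particles while leaving their DNA detectable. Your two positives could even be leftover inoculum, so use qPCR to check that they exceed the input.

Also look at whether the wells lysed. If not, the helper was weak or day five was too early, so resample around days eight to ten, or repeat with fresh helper. If they lysed very quickly, reduce the helper dose to allow more rounds of amplification.

Friday is reasonable if rescreening restores the missing rows. Otherwise I'd postpone, grow a fresh stock, keep it at 4 °C and titre it by infectivity. Start that coinfection today, so little time is lost either way.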